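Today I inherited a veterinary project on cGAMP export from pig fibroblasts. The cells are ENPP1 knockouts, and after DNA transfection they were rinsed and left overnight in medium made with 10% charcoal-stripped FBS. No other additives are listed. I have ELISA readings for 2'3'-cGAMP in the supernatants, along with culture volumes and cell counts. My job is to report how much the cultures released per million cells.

My instinct is to call these readings mere leftovers, since nobody added an inhibitor against serum ENPP1. Yet serum can emerge from stripping without its cGAMP-destroying activity, even with most proteins retained. With knockout fibroblasts, the bulk of the exported material should still be there. I'll multiply concentration by volume, divide by millions of cells, and report net release. Scaling upward for presumed breakdown would exaggerate export. Only one serum product underpins this expectation, so I'll confirm that a known addition holds steady overnight in our unused medium.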